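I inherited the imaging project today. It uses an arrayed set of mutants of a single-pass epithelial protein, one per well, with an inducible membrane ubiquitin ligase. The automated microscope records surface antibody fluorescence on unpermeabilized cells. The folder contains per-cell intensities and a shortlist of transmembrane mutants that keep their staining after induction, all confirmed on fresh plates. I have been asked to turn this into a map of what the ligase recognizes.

What does a bright well actually tell me? It says that this substitution is incompatible with downregulation, and that is all I can report yet. The ligase might need the old residue, or it might accept almost any plain helix and be hindered by the new one. Fresh plates would reproduce either effect, and sensitivity to another ligase would not separate them.

So I need to take away the native side chains together. I will order a version with polyvaline across the entire hydrophobic stretch, at the same length, with the edge anchors, juxtamembrane segments and cytoplasmic lysines intact. Its uninduced surface staining has to resemble wild type. If it cannot assemble or get there, I learn nothing about recognition.

From the images I can take geometric mean intensities for induced cells (P), cells without ligase (M) and cells lacking the protein (B). Susceptibility is then 1 − (log P − log B)/(log M − log B). I will put wild type and a resistant tail truncation on every plate.

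That comparison decides the map. If the plain helix disappears normally, the side chains I replaced are unnecessary and the shortlist probably reflects interference. I would still want polyleucine to cover the original valines. If it stays, a sequence requirement is supported, especially if another ligase can clear it. Then I would put candidates back, watching for even modest rescue.

I should also scan several residues on both sides of the membrane, where the shortlist offers no information. Within the helix, I will reread the nonpolar and weakly polar changes. Nearly all should hurt at a true recognition position, with echoes three, four and seven residues away. Residue-dependent hits on every face would point toward interference.

I cannot guess the answer, because too little is known about how common interference is. Nor will these surface images prove contact, or tell me whether a resistant protein ever encounters the ligase.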